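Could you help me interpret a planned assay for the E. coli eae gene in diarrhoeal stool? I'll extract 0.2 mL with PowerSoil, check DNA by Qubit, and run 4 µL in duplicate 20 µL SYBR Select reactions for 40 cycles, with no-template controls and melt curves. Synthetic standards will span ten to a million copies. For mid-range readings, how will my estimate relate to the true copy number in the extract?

SYBR qPCR follows the accumulation of double-stranded product, and the cycle at which fluorescence crosses the threshold depends on the logarithm of the starting copy number. At good efficiency, a tenfold difference shifts that crossing by about 3.3 cycles. Your synthetic standards convert cycles into copies, provided the target amplifies about as well in the extract as in the standards.

With stool, the natural question is whether bile salts, complex polysaccharides or haem carry over and delay amplification, which would make you underestimate. Neither Qubit nor a no-template control would show this. However, PowerSoil includes a step specifically for removing inhibitors, followed by washing on a silica column, and 0.2 mL of diarrhoeal stool is within its normal load. The purified eluate then makes up only a fifth of the reaction. A twofold underestimate would require enough inhibitor to survive all that and delay the signal by a full cycle. This can happen in an occasional extract, but it is not the expected behaviour of this preparation.

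Mid-range readings, roughly a thousand to ten thousand copies per reaction, are also where the assay performs best. Random sampling of molecules contributes only a few per cent of variation, and the signal appears well before late primer-dimer usually matters. A melt peak matching the standard supports that you are measuring the intended product.

Your estimate should therefore be close to the true copy number, roughly within twofold and often better, with ordinary pipetting and calibration error accounting for most of the difference. Average the duplicates and divide copies per reaction by four to obtain copies per microlitre of extract. For example, 4,000 copies per reaction means about 1,000 eae copies per microlitre, which you can multiply by the elution volume for the total in the extract.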